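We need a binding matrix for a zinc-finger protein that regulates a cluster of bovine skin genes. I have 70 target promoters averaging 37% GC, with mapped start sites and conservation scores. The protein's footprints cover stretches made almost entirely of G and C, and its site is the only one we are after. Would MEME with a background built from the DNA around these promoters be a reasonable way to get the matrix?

Yes, use that local background. It can conceal motifs that share the bias of their surroundings, which would matter if you wanted AT-rich sites in these promoters. Your footprints show a GC-rich site, and an AT-rich model makes such a site conspicuous.

Remove recent duplicates and train the model on a few kilobases around the start sites. Search both strands of the nearest 200 upstream bases, then 500, allowing widths around the footprint length and somewhat shorter. Select the matrix that agrees with the protected stretches, and scan all the promoters with it.

Then validate it in the ordinary way. Ask whether matches outnumber those in 10,000 dinucleotide-preserving shuffles, whether they favor the proximal window over an equal one just upstream, and whether they are better conserved than other promoter bases. Use a one-sided binomial test at probability 0.5 for position and a one-sided rank-sum test for conservation, adjusting if you try several matrices. Confirm that your final score cutoff still detects the footprinted sites.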